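A test that makes no real demand can miss what an organism can do, or what it needs. Dormant darkling beetles may not fly when tossed, yet take off from a wet tile surrounded by water, probably because they now have reason to escape. The easy test gives a false negative by omitting the pressure.

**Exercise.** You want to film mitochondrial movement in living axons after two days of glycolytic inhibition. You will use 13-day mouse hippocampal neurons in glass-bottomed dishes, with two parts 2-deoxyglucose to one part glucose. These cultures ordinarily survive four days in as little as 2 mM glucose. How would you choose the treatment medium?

**Solution.** Survival in glucose alone is the toss, and the inhibitor is the wet tile, although here pressure uncovers a requirement instead of an ability. Trusting the unchallenged cultures would set glucose too low, and mitochondria stalled in dying axons might be mistaken for regulated stopping.

Equal ratios do not give equal survival in these neurons. The available evidence, though slim, is that weaker 1:2 mixtures kill more cells by 48 hours, while 10 mM glucose with 20 mM inhibitor can cause no extra death.

Begin there, and compare 5/10 and 2/4 mM if you want less sugar. Pair each with a glucose-matched mannitol control and score propidium iodide uptake. Film in a mixture that matches its control through day three and lowers NADH/NAD+ at two hours.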